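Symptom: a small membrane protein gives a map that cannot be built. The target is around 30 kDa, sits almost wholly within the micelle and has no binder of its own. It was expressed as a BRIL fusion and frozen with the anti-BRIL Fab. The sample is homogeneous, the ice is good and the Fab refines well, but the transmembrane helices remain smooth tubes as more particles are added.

The likely cause is bending at the fusion junctions, which can occur even in predicted continuous helices. Particles align on the Fab while the target smears, so the remedy is a stiffer attachment.

Search for a same-fold relative solved with a nanobody bound mainly to one short loop. Its function need not match. Confirm that your corresponding loop has a similar length, varies among orthologs and tolerates mutation.

Superpose the two proteins and transplant the entire epitope segment, joining where the backbones coincide. Keep the helical register and insert no linkers. Mutate neighboring positions to reproduce the donor's loop support and nanobody contacts.

Copy NabFab-binding framework residues from TC-Nb4 into the nanobody, sparing its antigen contacts. Assemble the chimera, nanobody, NabFab and anti-Fab elbow nanobody, and verify coelution.

Success has been shown for only one carrier, so compare expression and activity with wild type and inspect the target's helices in pilot data. Your coarse map can check the overall conformation. Stay with BRIL if no donor exists, the epitope spans several loops, or your loop is functionally important.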